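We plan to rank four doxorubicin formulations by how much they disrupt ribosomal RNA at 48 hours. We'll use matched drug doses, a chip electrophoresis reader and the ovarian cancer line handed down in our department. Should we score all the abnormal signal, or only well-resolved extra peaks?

Your assay takes a handed-down stock as its standard, and such stocks bring faults that get folded into the measurement. An inbred fly strain, for example, can hatch so poorly that a harmful mutation looks harmless beside it.

Your line's fault could be Mycoplasma. Clean cells typically answer doxorubicin with a broad smear, while infected ones can give a few tidy bands. Counting only resolved peaks could thus miss an effective formulation, or rank a response that depends on infection.

Score everything. Divide the total abnormal area, including diffuse signal, by the combined 28S and 18S areas, keep the boundaries fixed, and normalise to matched controls. If sharp bands appear, test those cultures for Mycoplasma by PCR before interpreting them, even if untreated RNA is intact. If they're positive, redo the ranking in clean cells.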